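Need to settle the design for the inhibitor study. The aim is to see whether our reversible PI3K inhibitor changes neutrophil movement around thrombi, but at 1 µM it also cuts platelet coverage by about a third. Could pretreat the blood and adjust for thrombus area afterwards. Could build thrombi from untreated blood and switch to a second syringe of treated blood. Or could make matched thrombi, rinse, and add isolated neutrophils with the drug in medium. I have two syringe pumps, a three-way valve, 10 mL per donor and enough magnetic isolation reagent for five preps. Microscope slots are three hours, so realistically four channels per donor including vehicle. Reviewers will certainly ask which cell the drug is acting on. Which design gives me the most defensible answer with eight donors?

I'd build thrombi from untreated blood, then switch to treated blood and keep it flowing at about 100 s⁻¹ throughout imaging. Rinsing out the blood or stopping flow slows healthy neutrophils and removes their upstream bias, probably because they follow attractants carried downstream from growing thrombi. With isolated cells in medium, even your vehicle control could look inhibited.

The switch matches the starting thrombi, but a reversible inhibitor has to stay present, so it will still reach the platelets. I'd use the four channels to address that:

- Switch to vehicle blood as the reference.
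- Switch to blood pretreated with 1 µM for 15 to 20 minutes, as your main test.
- Switch to treated blood, then back to untreated blood. Recovery of exposed neutrophils argues against toxicity, while poor migration of new arrivals suggests lasting platelet effects.
- Switch to blood with a platelet-selective inhibitor, titrated to slow thrombus growth as much as your drug does, to estimate what reduced growth alone does.

None of these excludes a reversible effect on platelet secretion. For that reviewer question, use your five isolation preps in a platelet-free transwell assay, with and without drug, migrating towards supernatant from untreated, activated platelets. Inhibition there shows a direct neutrophil action and costs no microscope time.

Allow roughly 5 mL for perfusion and 5 mL for isolation, checking the first against your channel's flow rate. A 2 × 0.1 mm channel needs 20 µL/min, plus dead volume. Build thrombi for about ten minutes, and prime the valve so you can switch without bubbles or a pause. Record 20 to 25 minutes per channel, longer for recovery, match DMSO at 0.1% or less, and rotate channel order because neutrophils age. Pilot the vehicle switch to check that cells still crawl upstream.

Measure platelet coverage before adding drug and throughout recording. Report direction as well as speed, since platelet inhibition alone can remove direction without slowing the cells. Choose one primary endpoint, and analyse paired donor summaries with n = 8.

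I'd skip pretreating and adjusting for area. Coverage is itself changed by the drug, and adjusting for it won't account for altered platelet activation.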